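Someone tracing cortical neurons would naturally assume that cells unlabelled from lower brain regions must project within the forebrain. But I read that small tracer injections miss the earliest-born neurons, which then land in the wrong class and can reverse the apparent birth order. I take from this that a method's misses can pass for a biological category.

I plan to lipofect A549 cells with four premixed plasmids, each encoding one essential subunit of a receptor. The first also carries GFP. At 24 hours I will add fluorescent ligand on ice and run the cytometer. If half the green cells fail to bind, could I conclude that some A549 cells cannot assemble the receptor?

I would be defining a class by a missing signal, while assuming my procedure had reached everyone. Whatever it missed would fall into that class. My counterparts to the untraced neurons are green cells short of a subunit, so I would underestimate assembly and might invent a defective subpopulation.

That conclusion would not stand. With four lipofected plasmids, only about a third of expressing cells show all four, despite taking up thousands of copies. Nobody knows why, and more DNA is no cure. I will give each plasmid its own reporter, keep the ligand's channel clear, and set each threshold on a transfection lacking that plasmid. Then I will score binding in cells positive for all four, reporting the partial cells separately.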